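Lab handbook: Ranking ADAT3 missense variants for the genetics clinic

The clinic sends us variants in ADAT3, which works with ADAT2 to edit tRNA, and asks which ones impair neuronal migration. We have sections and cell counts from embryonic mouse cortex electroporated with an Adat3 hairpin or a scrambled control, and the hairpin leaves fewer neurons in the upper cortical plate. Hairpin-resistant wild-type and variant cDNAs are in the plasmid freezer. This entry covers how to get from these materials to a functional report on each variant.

The position of a rescued neuron reflects how much working enzyme it assembled, and that takes both proteins. Unpaired ADAT3 tends to aggregate, and the cell's own ADAT2 may be too scarce to stabilize what a plasmid makes, even though the hairpin never touched it. Wild-type ADAT3 alone can therefore fail, leaving harmless and damaging variants indistinguishable. This explanation is inferred from protein behavior in vitro and is unproven in neurons.

1. Express ADAT3 with and without ADAT2, and blot soluble and total fractions. Total lysate alone hides aggregation.
2. **Establish wild-type rescue with ADAT2 co-expressed, because every variant call depends on it.** Run the scrambled control beside the hairpin plus empty vector, ADAT3, ADAT2, or both. Expect only the pair to approach control. Failure of ADAT3 alone does not show that the hairpin is off-target.
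3. Use promoters active in the same neurons at the same stage, so the subunits can meet. Express ADAT2 and the pair without the hairpin to reveal overexpression effects.
4. Titrate ADAT3 with ADAT2 present, starting around 0.75 µg/µl, and keep the lowest dose that rescues fully. A modest shortfall can make rescue partial.
5. Score about four days after electroporation, since delays can resolve after birth. Compare each group with both knockdown and control to distinguish partial from full recovery.
6. Knock down Adat2 separately, since a similar defect implicates the complex. Substitute inactive ADAT2 in the paired rescue to check that the assay depends on catalysis.
7. Only then test variants, always with ADAT2 and at protein levels comparable to wild type, so that differences reflect the mutation.
8. Report solubility and enzyme activity separately from migration. Forced co-expression can conceal instability, so rescue alone never justifies calling a variant benign.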